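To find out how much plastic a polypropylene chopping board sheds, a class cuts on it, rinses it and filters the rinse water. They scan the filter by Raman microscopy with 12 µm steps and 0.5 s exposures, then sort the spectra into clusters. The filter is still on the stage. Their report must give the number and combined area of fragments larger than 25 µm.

**Why might the polypropylene cluster give the wrong totals?**

Spectra weaken towards edges, and short exposures leave them unclassified. Fragments shrink, split or disappear. The count could be around half the true value and the area nearer a third.

**What should the class measure instead?**

They should take number and area from a darkfield image of the flat, sparsely loaded filter, with more than 50 pixels per smallest fragment. They blur it lightly, apply local thresholds with windows starting at 49 and 9 pixels for large and small objects, and tune against hand-marked images. Each object is identified by library matching a 20 s spectrum from solid material near its centre, with extra spots tested on a few. Only confirmed polypropylene enters the totals.

**Could they simply double the mapped count and triple the area?**

No, because those rough losses do not hold in every laboratory. They should check their own by overlaying map and photograph, rejoining split regions and taking longer spectra of unassigned objects. Recovery is mapped area divided by confirmed optical area.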